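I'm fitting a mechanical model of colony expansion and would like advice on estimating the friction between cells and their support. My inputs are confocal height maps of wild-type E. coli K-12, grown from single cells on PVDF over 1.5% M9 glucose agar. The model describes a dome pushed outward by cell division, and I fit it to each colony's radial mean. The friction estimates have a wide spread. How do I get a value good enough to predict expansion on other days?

These maps arise from both division and swimming, because cells on a membrane remain mobile even over 1.5% agar. Swimming distorts each colony differently, and your growth-only model can absorb that distortion into friction.

Collect new maps from a ΔfliC derivative, which lacks flagellin, leaving its adhesins alone. How much the spread will shrink is unknown, so scan it alongside wild type at 24 hours. Check for round footprints and agreement among directions and replicates, then refit. Treat the resulting coefficient as describing colonies without flagella.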